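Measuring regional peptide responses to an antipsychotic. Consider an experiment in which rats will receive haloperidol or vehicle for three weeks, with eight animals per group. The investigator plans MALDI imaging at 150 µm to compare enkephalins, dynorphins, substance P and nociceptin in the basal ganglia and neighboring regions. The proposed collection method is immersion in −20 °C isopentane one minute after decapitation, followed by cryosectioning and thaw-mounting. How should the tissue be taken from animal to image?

The decisive step is to stabilize each brain at 95 °C while it is still fresh. Prompt freezing looks sufficient, but under the proposed conditions many intact enkephalins, dynorphins and tachykinins deliver between about a half and a sixth of the signal available from stabilized tissue. Their fragments are roughly twice to ten times as intense. Nociceptin escapes detection, and certain proenkephalin peptides appear in the globus pallidus while dropping out of the caudate-putamen.

These differences probably arise from peptidases cutting the peptides after death. Low temperature arrests enzymes only for as long as the tissue stays cold. At 95 °C, most are denatured irreversibly.

Handling both groups identically does not solve the difficulty. A peptide that lies below the detection limit in treated and control rats alike cannot reveal a drug response.

One suitable procedure begins with placing the whole brain in the holder of a conductive heat stabilizer. The holder is evacuated, and a minimal-compression program is started one minute after decapitation. The brain is then frozen and held at −80 °C. Sections are cut at 12 µm, with matching levels from drug and vehicle animals mounted together. Each slide is washed for 35 seconds in 45 mL of chloroform and coated with 2,5-dihydroxybenzoic acid, prepared at 25 mg/mL in 50% acetonitrile and 0.2% trifluoroacetic acid. After acquisition, each peptide's intensity is averaged by region and animal, and the groups are compared.

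Heated sections can be slightly compressed or dry and can contain small cavities, so they should be inspected as the regions are outlined. Such flaws are compatible with useful peptide maps at the planned 150 µm spacing. For this experiment, all sixteen brains should therefore pass through the stabilizer before they are frozen.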